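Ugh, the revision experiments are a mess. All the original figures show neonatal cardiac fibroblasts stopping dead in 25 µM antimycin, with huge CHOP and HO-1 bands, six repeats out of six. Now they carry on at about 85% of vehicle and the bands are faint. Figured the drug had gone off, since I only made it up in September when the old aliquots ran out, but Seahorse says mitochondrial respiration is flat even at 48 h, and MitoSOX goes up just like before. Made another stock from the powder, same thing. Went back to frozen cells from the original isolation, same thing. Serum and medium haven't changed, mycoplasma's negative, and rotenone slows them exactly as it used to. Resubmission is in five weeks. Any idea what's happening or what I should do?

My best bet is that you changed lots in September, and the old one was the odd one out. Antimycin is a fermentation mixture, and at high doses one lot can cause arrest with strong CHOP and HO-1 while others barely slow growth, despite similar oxidative stress. Six repeats from one stock would all share that quirk. Your new antimycin abolishes respiration, so complex III inhibition alone apparently doesn't arrest these cells. Usually 1 µM or less blocks respiration, and 25 µM leaves plenty of room for off-target effects.

Check the records for lot, weighing and solvent, since the old stock could also have been too concentrated, contaminated or degraded. Why lots differ is uncertain, so hunt down any old aliquot, even an empty tube, and compare it with the new stock by LC-MS. Order more today, so you have three distinct lots from at least two suppliers.

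Then run them side by side in one serum batch, from 10 nM to 100 µM with matched vehicle. Measure respiration, cell counts and EdU, and compare CHOP and HO-1 on one blot. Include old stock if available, and 1 µM myxothiazol as an independent complex III inhibitor. Arrest only at higher doses suggests a concentration error and an off-target effect, while arrest only with old material points to its composition. Also check that pyruvate or uridine supplementation hasn't changed, as these support growth without respiration.

Give this two weeks, tell your coauthors now, and report each lot separately. Unless the lots agree and independent complex III inhibition reproduces the arrest, revise that claim and those figures, explain why to the editor, and ask early for an extension.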